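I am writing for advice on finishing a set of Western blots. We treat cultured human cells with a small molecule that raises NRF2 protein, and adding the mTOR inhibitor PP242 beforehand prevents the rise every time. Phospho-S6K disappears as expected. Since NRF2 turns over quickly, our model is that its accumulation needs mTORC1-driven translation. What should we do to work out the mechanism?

First find out whether other ways of inhibiting mTOR reproduce the block. In HEK293T cells, PP242 can prevent NRF2 induction while Torin1, rapamycin and starvation leave it intact. A short half-life means NRF2 needs ongoing synthesis, but that synthesis need not depend on mTORC1. Your phospho-S6K blot shows only that mTORC1 was inhibited, and an off-target effect would repeat just as reliably.

1. Run vehicle, PP242, Torin1, rapamycin, and serum and amino acid deprivation together, each with and without about four hours of activator. Keep oxygen constant, because hypoxia can weaken induction by electrophiles.

2. Start with 250 nM Torin1 and 20–100 nM rapamycin. Torin1 is the essential comparison, since it attacks the same active site as PP242 with different chemistry. Rapamycin spares much 4E-BP1 phosphorylation and acute mTORC2 activity.

3. Blot NRF2, a loading control, phospho-S6K and phospho-4E-BP1, adding phospho-AKT Ser473 for any mTORC2 claim. Titrate PP242 and Torin1 until they suppress the markers equally.

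4. Calculate induction as loading-normalized NRF2 with activator minus that without. Across independent repeats, test each treatment's induction directly against vehicle's.

5. If only PP242 blocks induction at matched suppression, report a probable off-target effect. If Torin1 also blocks it, mTOR involvement is plausible and deserves genetic confirmation. For now, write that PP242 prevented induction, possibly independently of mTOR.

6. Then locate the step. Apply 10 μM MG-132 or 2 μM MLN4924 for three to four hours, with and without PP242. Normal NRF2 accumulation argues against reduced synthesis. Reduced accumulation, or lower global translation, will not tell you which target is responsible.

The discrepancy rests on limited blotting in one line, without genetic confirmation or a known alternative target, and other labs' results are mixed. Check it with your own cells and activator. mTOR may still matter in other cells or during longer inhibition.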